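A neuroscientist comparing recorded and simulated grid cells, which track an animal's position, would assume that selecting time points by one rule is fair. Yet keeping the busiest moments brings out the recordings' doughnut-shaped activity pattern, while random selection favours simulations without rhythms. Busy moments probably mark reliable peaks in the former and noise in the latter.

Cell biologists make a similar assumption when they express two related proteins from one DNA vector. One protein can look inherently scarce, then match its relative in another vector, possibly because the RNA preceding each gene affects them unequally. In both cases, a common setting suits one contestant better.

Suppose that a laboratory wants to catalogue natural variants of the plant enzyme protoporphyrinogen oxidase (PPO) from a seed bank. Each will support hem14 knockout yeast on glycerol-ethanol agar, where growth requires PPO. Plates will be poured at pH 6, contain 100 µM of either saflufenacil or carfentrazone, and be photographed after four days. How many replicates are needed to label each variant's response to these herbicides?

The count depends on whether two different chemicals can both act in one recipe. Uniform conditions understate whichever candidate is further from its working range. Here the medium corresponds to the selection rule or vector, and the herbicides are the contestants.

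Analogy cannot identify the loser, but in this yeast it is saflufenacil, probably because little is uncharged and able to enter cells at pH 6. Sensitive variants could grow in every replicate and be catalogued as resistant. Acidifying all the plates would weaken carfentrazone instead.

Each herbicide therefore needs its own pH, and a dose that may be hundreds of times what halves the purified enzyme's activity. Start saflufenacil at 500 µM and pH 3, and carfentrazone at 100 µM and pH 6. Try wild type at both pH values in twofold dose steps, and choose conditions that nearly abolish its growth. Then run about four biological replicates per variant, scored against herbicide-free plates with matching pH and solvent.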